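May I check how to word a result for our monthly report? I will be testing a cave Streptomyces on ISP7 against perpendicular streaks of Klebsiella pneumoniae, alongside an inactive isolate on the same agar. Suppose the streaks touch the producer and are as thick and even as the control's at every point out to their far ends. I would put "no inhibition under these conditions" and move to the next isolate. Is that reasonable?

A hasty negative overlooks activity when K. pneumoniae grows beside the producer but is inhibited farther away, as it is with some cave Streptomyces on ISP7. In your case, however, growth matches the control at every point to the far ends. There is no distant zone, complete or partial, for the zero gap to conceal, so the ordinary reading is right. Record a gap of zero, put "no inhibition under these conditions" in the report, and go on to your next isolate.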